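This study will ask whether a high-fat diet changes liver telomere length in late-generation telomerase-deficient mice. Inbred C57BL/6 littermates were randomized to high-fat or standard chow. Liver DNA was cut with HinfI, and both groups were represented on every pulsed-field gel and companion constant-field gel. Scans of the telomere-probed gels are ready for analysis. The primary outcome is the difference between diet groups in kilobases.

We will compare the groups directly on uncorrected mean terminal restriction fragment length. For each animal, an analyst blinded to diet will calculate M = ΣODᵢ/Σ(ODᵢ/Lᵢ), where ODᵢ is the background-subtracted intensity at length Lᵢ. We will model M on diet, accounting for litter and gel, and report the diet effect with a 95% confidence interval. The constant-field gels will show whether fragments under about 5 kb were missed.

Each mean includes around 10 kb of subtelomeric DNA. Removing it, using the intercept of mean length against signal in equally loaded lanes, is necessary for absolute repeat lengths, percentage losses or comparisons with humans. Our outcome is a kilobase difference between animals that share one inbred background and one digest. The added length is the same in both groups and drops out of the subtraction, so no calibration series is planned.

Tables will identify the group means as fragment lengths, and the effect will be stated in kilobases.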